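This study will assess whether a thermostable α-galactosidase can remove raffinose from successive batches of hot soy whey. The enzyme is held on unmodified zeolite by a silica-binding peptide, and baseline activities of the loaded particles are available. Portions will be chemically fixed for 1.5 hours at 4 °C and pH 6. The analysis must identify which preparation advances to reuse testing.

We will compare 0%, 0.5%, 3% and 10% glutaraldehyde, defaulting to 10% if material is scarce. Zeolite lacks amines, so retention requires extensive links between proteins, and the usual 0.5% may leave around half the activity elutable. Because buffer washes conceal this, samples will receive three five-minute challenges with 1 M betaine, pH 6. Eluted and bound activities will each be divided by starting activity. Provided the untreated control releases enzyme, the lowest dose that preserves activity without detectable elution will advance. Evidence for 10% comes from few enzymes, so it requires this confirmation.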